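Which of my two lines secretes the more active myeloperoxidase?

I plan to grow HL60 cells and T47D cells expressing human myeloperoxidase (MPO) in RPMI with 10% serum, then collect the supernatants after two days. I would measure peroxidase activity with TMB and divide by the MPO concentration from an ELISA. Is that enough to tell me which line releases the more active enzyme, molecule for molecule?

Those two days in medium matter most. Hydrogen peroxide there irreversibly inactivates secreted MPO despite the serum, and your ELISA still counts the dead enzyme. Losses differ between lines, so your ranking could come out backward.

Grow both lines with catalase for the full 48 hours, starting at 0.5 µM and supplying fresh catalase-containing medium daily. Add another 50 nM at collection. Because catalase consumes the assay's peroxide, capture MPO on antibody-coated plates and wash before adding TMB. Then divide by antigen measured in separate wells.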